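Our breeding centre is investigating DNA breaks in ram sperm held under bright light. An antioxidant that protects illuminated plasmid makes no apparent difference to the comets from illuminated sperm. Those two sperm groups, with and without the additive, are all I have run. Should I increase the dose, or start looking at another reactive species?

Comparing illuminated groups is customary, but it misses breaks caused by the additive itself. Carboxy-PTIO protects plasmid, yet alone can cause roughly 60% comet damage in lymphocytes, unchanged by cold plasma. It seems harmless in some other systems, so check your additive in sperm.

Keep sperm in darkness with additive, solvent, buffer or a positive control, matching all other handling. If the additive raises damage, reduce the dose and reconfirm plasmid protection, or replace it. Once that baseline is clean, repeat at several light doses. Until then, the species' role remains undetermined.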